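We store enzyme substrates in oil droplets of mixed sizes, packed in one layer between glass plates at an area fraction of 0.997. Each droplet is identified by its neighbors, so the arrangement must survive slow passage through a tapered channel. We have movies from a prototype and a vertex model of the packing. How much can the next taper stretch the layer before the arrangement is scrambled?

The allowable stretch depends on the edge length ℓ at which droplets swap neighbors, so derive that first.

With area fraction φ and ρ droplets per area, each droplet accounts for a water area (1−φ)/ρ. This water sits in junctions, whose width scales as its square root. Hence

ℓ = α√((1−φ)/ρ).

If junctions must touch, ordered, identical droplets give α ≈ 2. However, a model edge spans roughly one junction width plus the flat contact. Real contacts can collapse abruptly with about one junction width still flat, even in slow flow without adhesion. That roughly doubles ℓ, so using α = 2 would overestimate the safe stretch.

The evidence comes from one emulsion system, so check your prototype movies. Measure φ at the droplet equators, track many swaps, and take ℓ as the junction center separation when rapid collapse begins. Repeat at other frame rates and flow speeds.

Confirm that the model then yields at the observed droplet elongation, keeping ℓ√ρ below about 0.3 for reliability. Finally, simulate candidate tapers and choose a stretch comfortably below the first swaps.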